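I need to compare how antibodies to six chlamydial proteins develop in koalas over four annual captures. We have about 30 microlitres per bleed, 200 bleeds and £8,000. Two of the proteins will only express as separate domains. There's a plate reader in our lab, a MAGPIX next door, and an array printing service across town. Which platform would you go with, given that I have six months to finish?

I'd use the MAGPIX. It measures everything from a few microlitres, 200 bleeds fit on five or six plates in duplicate, and repeats are easy.

1. In months one and two, secure the proteins and validate an anti-koala IgG reagent, your biggest risk. Don't assume protein A or G will work. Provisionally allow £3,500 for proteins, £3,000 for beads and detection, and £1,500 for repeats.

2. In month three, couple each protein or domain to its own bead region, starting at 5 micrograms per million beads. Include tag-only and blank beads, and titrate known positive and negative sera from 1:100 to 1:6,400.

3. In month four, run the samples using one bead batch, with each koala's bleeds on the same plate and a reference pool dilution series on every plate.

4. Keep two months for repeats and analysis. Compare changes over time within each antigen, since raw brightness isn't comparable between proteins. Report domains separately, because averaging them or taking the brightest can hide a change.

ELISA is the fallback if a protein couples poorly. Eight antigens in duplicate at 1:100 and 50 microlitres per well need only 8 microlitres of serum, but about 40 plates. Printed arrays would be better if you expanded to dozens of antigens.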